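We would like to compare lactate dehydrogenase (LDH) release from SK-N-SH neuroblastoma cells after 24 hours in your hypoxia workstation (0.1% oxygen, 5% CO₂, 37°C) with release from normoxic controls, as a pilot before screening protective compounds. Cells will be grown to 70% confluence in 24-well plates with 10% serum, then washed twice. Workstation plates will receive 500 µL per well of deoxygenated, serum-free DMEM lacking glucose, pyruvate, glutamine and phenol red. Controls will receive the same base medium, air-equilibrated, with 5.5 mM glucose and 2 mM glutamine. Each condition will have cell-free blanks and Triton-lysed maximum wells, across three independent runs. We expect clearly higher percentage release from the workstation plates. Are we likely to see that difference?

A clear difference requires that deprived cells rupture within 24 hours, that controls remain largely intact, and that released LDH stays measurable.

At 0.1% oxygen, respiration is severely restricted. Neuroblastoma cells could compensate through glycolysis, but the medium supplies no glucose, and pyruvate and glutamine are also absent. Two washes, each leaving perhaps 5% of the liquid, followed by fresh medium would reduce residual glucose to a few micromolar. Glycogen is unlikely to last a day, and deoxygenating the medium removes most of the delay in reaching hypoxia. ATP failure and substantial membrane rupture are therefore expected.

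The controls could suffer from fuel exhaustion or serum withdrawal. Each well contains 2.75 µmol of glucose, while roughly 150,000 cells consuming an assumed 0.3 pmol each per hour would use about 1.1 µmol. Serum withdrawal may cause some death, but it applies to both groups, and controls retain the oxygen and fuel needed to maintain their ion gradients.

On the measurement side, serum LDH, phenol red and pyruvate are absent from both media, removing the main interferences. Controls may finish with more cells, and hypoxia may alter LDH content per cell, but separate Triton maxima account for both. Evaporation likewise affects sample and maximum wells together. Some released enzyme may lose activity, although LDH generally persists well enough over a day that this would trim a large difference without erasing it.

The workstation plates are therefore likely to show clearly higher percentage release, reflecting combined oxygen and nutrient deprivation. The three runs will establish its size and reproducibility, and the pilot should go ahead as planned.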